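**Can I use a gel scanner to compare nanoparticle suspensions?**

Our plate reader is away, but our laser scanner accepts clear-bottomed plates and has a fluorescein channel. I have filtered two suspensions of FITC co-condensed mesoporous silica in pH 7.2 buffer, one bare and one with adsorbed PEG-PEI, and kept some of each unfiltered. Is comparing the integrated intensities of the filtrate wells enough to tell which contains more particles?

No. On any instrument, PEG-PEI can leave these particles about 5 to 20 times fainter, although their positive charge suggests otherwise. Evidence for that range is sparse, so scan equal silica concentrations and take the blank-subtracted coated-to-bare ratio yourself.

For concentrations, prepare a separate standard series from each unfiltered suspension in your buffer. Rock filtrates, standards and blanks overnight in 1 M NaOH, which dissolves the silica and equalises the dye's environment. Scan them together near 490 nm excitation and 520 nm emission. Each concentration is (signal − blank)/slope, using that formulation's curve.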